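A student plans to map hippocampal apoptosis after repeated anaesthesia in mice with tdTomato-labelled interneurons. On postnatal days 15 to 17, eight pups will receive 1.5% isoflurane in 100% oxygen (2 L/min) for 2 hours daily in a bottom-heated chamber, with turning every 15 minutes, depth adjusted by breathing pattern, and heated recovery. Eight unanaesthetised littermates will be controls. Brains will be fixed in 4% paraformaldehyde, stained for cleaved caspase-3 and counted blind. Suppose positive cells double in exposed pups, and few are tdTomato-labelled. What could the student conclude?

Suppose the doubling were later shown to have been wrongly blamed on isoflurane. Blind counts and littermate controls would not have revealed what happened physiologically inside the chamber, so the first suspect is oxygen shortage from depressed breathing or circulation. To kill neurons, this would need to be substantial or sustained. Here, 1.5% is a moderate dose for pups of this age, depth is adjusted to breathing, and warming protects the circulation. Pure oxygen keeps arterial blood saturated even with considerable hypoventilation, and 2 L/min prevents appreciable rebreathing. Some carbon dioxide retention and lower blood pressure are plausible, but hypoxic injury is an unlikely main cause.

Working back further, the controls also escape the oxygen and, presumably, the separation from the dam. These would have to double apoptosis largely by themselves. Two-hour episodes in warm, furred pups approaching weaning are unlikely to do so, although a separated, oxygen-only group would be needed to exclude a contribution.

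The likelier mistake lies in interpreting the few double-labelled cells. Interneurons make up only roughly a tenth of hippocampal neurons, so they would be a small minority of dying cells even if they were just as vulnerable as the rest. Loss of tdTomato late in apoptosis could lower that share further, though it is unlikely to conceal a mainly interneuronal response, since caspase-3 is activated before cells disintegrate.

The student could conclude that this repeated isoflurane regimen roughly doubles hippocampal apoptotic cells at the time sampled, most likely through the anaesthetic itself, and that most of those cells lie outside the labelled interneuron population. Claiming that interneurons are spared would require comparing the caspase-positive fraction of tdTomato cells between groups. Naming the other dying cells would require their location and co-staining, since they could include immature granule cells and glia as well as pyramidal neurons.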